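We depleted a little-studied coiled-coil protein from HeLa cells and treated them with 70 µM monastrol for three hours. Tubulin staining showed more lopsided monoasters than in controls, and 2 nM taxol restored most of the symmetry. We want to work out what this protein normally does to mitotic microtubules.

The usual argument says that faster plus-end growth gives taxol-sensitive asymmetry, so the missing protein was a brake. That follows only if nothing else gives this pattern.

An aster's shape emerges from nucleation, growth and shrinkage together. Removing either a brake or an assembly promoter may unbalance them, and taxol can restore symmetry in both cases. Since opposite roles lead to the same picture, the picture establishes only involvement in spindle microtubule dynamics.

We therefore need measurements for which the roles predict different outcomes:

1. Losing a promoter should slow regrowth. Ice cells for an hour, rewarm, and follow prometaphase spindle volume from time zero.
2. A purified promoter should assemble tubulin too dilute to polymerise alone, whereas an inhibitor should hinder assembly at higher concentrations. Follow absorbance at 340 nm and confirm filaments microscopically.
3. A stabiliser should protect polymer from cold, raising pellet/(pellet + supernatant).

Assign the role on which cells and biochemistry agree. Evidence for this ambiguity is thin and varies between labs, so check your own case by tracking mitotic EB3 comets.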